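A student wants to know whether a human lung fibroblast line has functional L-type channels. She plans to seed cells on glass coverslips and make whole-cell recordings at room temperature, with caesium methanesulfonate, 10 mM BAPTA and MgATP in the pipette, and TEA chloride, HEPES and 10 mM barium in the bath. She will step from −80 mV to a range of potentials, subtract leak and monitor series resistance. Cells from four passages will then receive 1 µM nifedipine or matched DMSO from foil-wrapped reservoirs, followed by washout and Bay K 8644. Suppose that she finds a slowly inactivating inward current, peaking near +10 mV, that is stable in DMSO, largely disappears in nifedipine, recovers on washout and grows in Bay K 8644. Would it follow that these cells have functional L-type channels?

The amplifier reports net charge crossing the membrane, so let us work out what could carry an inward current in these solutions. The bath has no sodium, and caesium and TEA suppress potassium currents, leaving barium as the obvious carrier. Chloride leaving the cell would also register as inward current, but with methanesulfonate inside and high chloride outside, chloride current at +10 mV should be outward. BAPTA further limits calcium-activated conductances.

Could barium be entering by another route? Fibroblasts can have store-operated and TRP channels, but these would not normally give an inward current that switches on with depolarisation and peaks near +10 mV. T-type channels peak at more negative potentials and inactivate quickly. Other high-voltage-activated calcium channels could match the shape, but they should neither largely disappear in 1 µM nifedipine nor grow in Bay K 8644. A leak subtraction error has no reason to follow that pharmacology either.

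Next we should ask whether the drug responses could deceive us. Rundown can imitate block, but the current holds steady in DMSO and returns on washout, which answers both rundown and solvent effects. Nifedipine is light-sensitive and blocks less strongly from negative holding potentials, but the reservoirs are wrapped, and either problem would only weaken the block she sees. Drifting access could alter the amplitude, but she monitors series resistance. If the cells had no L-type channels, we would need several unrelated artefacts to line up with each solution change.

Barium and BAPTA do make the current larger and longer-lasting than it would be physiologically. That would matter for a claim about calcium entry in an intact lung, but she is asking only whether this line has working channels, and the current is present before any agonist is added.

Yes, the conclusion would follow, and she should go ahead as planned. I am highly confident that this pattern would show functional L-type channels in these cells, with very little risk of another explanation.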